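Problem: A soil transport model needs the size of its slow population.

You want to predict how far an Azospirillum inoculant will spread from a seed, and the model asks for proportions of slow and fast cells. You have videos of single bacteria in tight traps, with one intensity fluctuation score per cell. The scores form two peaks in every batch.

Check for switching before entering the peak weights. Trapped swimmers can slow down temporarily, so those weights can assign too many cells to the slow population in every batch. Compute SD(window)/SD(empty trap) over sliding 5-second windows. If the pooled values have two modes, split them where two fitted, weighted Gaussians intersect. Count cells that remain low almost throughout, trying 90% of windows as an untested cutoff, and divide by all cells. Keep the share of time spent low as a separate quantity. Confirm the count with unconfined tracking before using it to predict spread.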